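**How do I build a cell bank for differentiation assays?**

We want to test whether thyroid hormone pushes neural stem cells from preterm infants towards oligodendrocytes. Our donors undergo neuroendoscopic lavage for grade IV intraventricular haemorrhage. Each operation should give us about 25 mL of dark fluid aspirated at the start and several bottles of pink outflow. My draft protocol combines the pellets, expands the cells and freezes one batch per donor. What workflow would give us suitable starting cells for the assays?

**Best answer:** The dark 25 mL is the detail that stands out. If it is taken before irrigation, it is undiluted haemorrhagic cerebrospinal fluid, and your bank should come from it alone. Expect it to give cultures in which a majority of cells carry CD133, against roughly a quarter for the pink outflow. That gap survives expansion, so combining pellets would probably leave you with a less pure bank. A weak hormone response might then just reflect a shortage of stem cells.

1. Arrange for the surgeon to attach a 50 mL syringe to the outflow channel and aspirate with minimal suction before admitting any Ringer's solution. Have it capped and marked as the first draw.
2. Process it promptly, since transport conditions are not established. Any bottles you keep go into separate cultures.
3. Centrifuge for 10 minutes at 370 × g. Red-cell removal is unnecessary.
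4. Suspend the cells in DMEM/F12 supplemented with N2, B27, nonessential amino acids, antibiotics, 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin.
5. Seed onto Matrigel or poly-L-ornithine/laminin. The best initial density is unknown, so try a few.
6. Refresh the medium at 24–48 hours, looking for small clusters among the erythrocytes.
7. Passage at 12,000 cells/cm², and schedule around a doubling time of about four days.
8. Qualify each batch at passage 3. Expect around 60% CD133 positivity, varying widely by donor, and no CD45. Most cells should show SOX2, nestin and NKX2.1, with little PAX6. Some CD34 does not by itself mean blood contamination.
9. If the assay needs greater purity, sort magnetically for CD133 before banking, because further passaging is unlikely to raise it.

This guidance has a narrow evidence base, addresses proportion rather than total yield, and may not extend to term infants. Before committing the bank, compare both fluids from your first few donors at matching passages.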